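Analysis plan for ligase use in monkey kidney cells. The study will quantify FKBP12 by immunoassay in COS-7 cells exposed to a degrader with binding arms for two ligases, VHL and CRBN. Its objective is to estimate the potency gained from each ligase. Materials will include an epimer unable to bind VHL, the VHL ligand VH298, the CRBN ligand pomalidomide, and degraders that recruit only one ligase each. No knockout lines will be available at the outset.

The customary estimate divides the epimer's half-maximal concentration by the parent's, which confounds loss of VHL binding with any other difference between the molecules. In human HEK293 cells, AB3067 loses tens of times in potency against BRD4 when VHL is deleted, while its epimer is actually more potent than the parent. A similar mismatch here would erase VHL's contribution. We would accept the epimer ratio only after seeing matching curves in VHL knockouts, so it will be excluded.

We will instead hold the molecule constant and take away each ligase's availability. First, we will check that 20 µM VH298 stops the VHL-only degrader and that 20 µM pomalidomide stops the CRBN-only degrader, with each degrader shown to be active without blocker.

We will then pretreat cells with vehicle or either blocker and add the parent in threefold dilutions between 5 pM and 3 µM. FKBP12 will be followed for 24 hours. The main endpoint will be the half-maximal concentration with blocker divided by that with vehicle, accompanied by the change in degradation rate.

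A collaborator asks, "Are the blockers certain to do the job in these cells?"

No. The recipe comes from related degraders, and its equivalence to deleting a ligase is unsettled. If the single-ligase controls are blocked, we will report the result as a shift under chemical blockade. If they are not, we will make matched knockouts and measure the parent's shift in those.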